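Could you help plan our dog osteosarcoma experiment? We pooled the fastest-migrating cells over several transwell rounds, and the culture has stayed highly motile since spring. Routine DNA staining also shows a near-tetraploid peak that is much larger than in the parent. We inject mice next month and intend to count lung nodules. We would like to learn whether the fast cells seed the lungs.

Counts alone cannot tell you, because even a persistently motile culture may harbor parental-like cells that seed nearly every nodule. Sort the DNA populations and check that the near-tetraploid one carries the motility. Measure its percentage on injection day, excluding doublets and allowing for parental G2/M cells. Then compare that with its percentage among dog cells in each unfixed primary tumor and nodule, using a species marker to exclude mouse cells. Verify descent by copy number, since chromosomes can be lost. Attribute each nodule only to the cells found there.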